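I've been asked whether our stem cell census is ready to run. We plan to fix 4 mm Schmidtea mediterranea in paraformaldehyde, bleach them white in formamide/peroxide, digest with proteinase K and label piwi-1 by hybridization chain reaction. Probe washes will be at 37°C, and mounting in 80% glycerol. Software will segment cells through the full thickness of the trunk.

Most people would worry about pigment blocking the light, but the bleach deals with that.

What bothers me is that large molecules must work their way into a solid, fixed mass. Whatever stays sheltered in such material goes unreported, while the accessible part looks fine. Protein clumped on beads yields fewer identifications after cool overnight digestion than with a hot, rapid protocol, possibly because the clumps stay closed, yet the recovered peptides look well cut.

My equivalent would be handsome outer cells above dim ones that the software misses, giving too low a census. Proteinase K does help labeling at depth, but it hardly raises brightness, which segmentation needs.

So we aren't ready. I'll replace digestion with DEEP-Clear S1, for 30 minutes at 37°C after bleaching. It improves both, for reasons still unproven, and keeping the protease gains nothing. I'll move the four 30-minute probe washes to room temperature, roughly tripling signal, and check specificity in irradiated worms. Glycerol can stay, whereas Scale S4 would extinguish the fluorescence. Then I'll compare automated and manual counts in the deepest planes.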